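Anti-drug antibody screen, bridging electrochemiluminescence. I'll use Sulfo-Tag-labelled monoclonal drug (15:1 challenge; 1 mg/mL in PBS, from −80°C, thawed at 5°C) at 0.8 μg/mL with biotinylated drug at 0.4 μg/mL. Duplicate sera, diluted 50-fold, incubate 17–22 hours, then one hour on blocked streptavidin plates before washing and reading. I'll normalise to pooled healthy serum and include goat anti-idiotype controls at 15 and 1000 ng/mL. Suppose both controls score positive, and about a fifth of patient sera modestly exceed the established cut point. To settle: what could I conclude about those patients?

A bridging assay assumes that the labelled drugs are monomeric and behave as they did when the cut point was set. I doubt that is assured here. A 15:1 challenge can load the antibody heavily with ruthenium label, and PBS offers no cryoprotection. Freezing concentrates the protein and can drop the pH by several units as disodium phosphate crystallises, while slow thawing prolongs the stress.

Would some aggregation matter? Each aggregate carries many labels and can bind weakly reactive serum proteins avidly, so a small fraction could push samples over a cut point near background. Because that effect varies between sera, normalising to one pool need not cancel it. Both anti-idiotype controls would still score positive.

A screen normally allows about 5% false positives. A fifth, all modestly raised, fits this artefact well, although real low-level antibodies remain possible.

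I could therefore call these patients only screen-reactive, and would suspect that many are false positives. I would check the conjugate by size-exclusion chromatography, then retest them alongside individual drug-naive sera using fresh monomeric conjugate, or conjugate frozen in histidine-sucrose buffer. Only then would I confirm by drug competition, since excess drug may suppress aggregate-dependent signal too.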